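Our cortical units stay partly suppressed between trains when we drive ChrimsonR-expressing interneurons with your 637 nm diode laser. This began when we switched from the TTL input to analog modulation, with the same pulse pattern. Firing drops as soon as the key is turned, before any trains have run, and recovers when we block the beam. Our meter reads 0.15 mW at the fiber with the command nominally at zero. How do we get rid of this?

The laser is most likely still emitting at zero command, and 0.15 mW is enough to activate ChrimsonR. Analog mode can leave a bias current flowing, or your DAQ may have a small voltage offset.

To distinguish them, replace the command cable with a 50 ohm terminator and remeasure. If the light disappears, correct the DAQ offset or grounding. If it persists, lower the bias following the manual, then recalibrate your pulse power.

The most dependable fix is to gate emission with TTL while analog sets the amplitude, if your driver supports both together. Otherwise, add a shutter that closes between trains, or return to TTL if you don't need ramps.

Confirm that baseline firing matches the blocked-beam condition, and flag the earlier analog sessions, since their baselines were partly suppressed.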